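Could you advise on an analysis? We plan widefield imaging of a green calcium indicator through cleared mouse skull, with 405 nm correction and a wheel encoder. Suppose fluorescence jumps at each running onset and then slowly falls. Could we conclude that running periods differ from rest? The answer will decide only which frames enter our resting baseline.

Yes, though your setup resembles a troublesome one. Pigment that varies along a light path alters the reading, and misleads whenever that alteration is credited to the target. Through cleared skull, running can brighten and then dim even calcium-insensitive GFP, probably through changes in blood, and 405 nm correction may miss this. Calling the jump neural would therefore require matched GFP mice.

You are only choosing baseline frames, however. Whether calcium, blood or both shift their brightness, they do not represent rest. Use the encoder to exclude each bout and its recovery period, then average the remaining frames as usual. This decision needs no additional animals.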